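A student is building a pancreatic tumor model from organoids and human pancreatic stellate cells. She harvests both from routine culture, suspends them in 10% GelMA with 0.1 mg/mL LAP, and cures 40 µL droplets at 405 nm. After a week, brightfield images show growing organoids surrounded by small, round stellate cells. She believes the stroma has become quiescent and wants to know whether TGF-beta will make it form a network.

**Question 1. What should she establish before adding TGF-beta?**

She must find out whether the stellate cells are alive. LAP and light together can kill them at doses usually thought gentle, probably through the radicals that set the gel. Organoids can grow despite this exposure, so their health is misleading. She should perform live/dead staining. If many cells are dead, she should compare untreated, LAP-only, light-only and LAP-plus-light cells without gel. Damage confined to the combination points to photochemistry rather than confinement.

**Question 2. How should she prepare the next batch?**

The key change is to load the stellate cells with N-acetylcysteine (NAC), a scavenger and glutathione precursor, before embedding. Putting antioxidant into the gel mixture can hinder setting.

She should make a 1 M stock (163 mg/mL in water, brought to pH 7 with sodium hydroxide) and dilute it to 5 mM in medium. Much higher doses can protect less well. Immediately before harvest, the stellate cells receive this for two hours at 37 °C, followed by three PBS washes. She then detaches and pellets them and resuspends them at one million per mL in complete medium containing 10% GelMA and 0.1 mg/mL LAP (0.01% w/v). The organoids go in untreated. She cures promptly, starting at 5.5 mW/cm² for 120 seconds, or 660 mJ/cm², and cultures in ordinary medium.

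**Question 3. How will she know it helped?**

She should cast gels with and without pretreatment and look for connected, star-shaped cells by day 7, expecting some death even with NAC. To quantify survival, she can digest gels in 3 mg/mL collagenase for 30 minutes and run annexin V/propidium iodide cytometry, using stellate-only gels so that tumor cells cannot mask losses. Comparing ACTA2, CTGF, IL6 and LIF with monolayers checks for unintended activation, although similar expression does not prove quiescence. Cultures lasting beyond a week need her own validation.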